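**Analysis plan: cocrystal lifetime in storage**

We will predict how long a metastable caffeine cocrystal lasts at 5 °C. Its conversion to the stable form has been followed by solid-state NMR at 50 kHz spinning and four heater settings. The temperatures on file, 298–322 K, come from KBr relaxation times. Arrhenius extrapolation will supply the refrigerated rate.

We will verify temperatures first, because relaxation can overstate their span by half, flattening the fit and understating the lifetime. KBr's two thermometers can also disagree by roughly 10 K. Evidence is mixed, so the analyst must check locally.

Under each experimental condition, record ⁷⁹Br T1 and drift-corrected shift, converting the latter at −0.025 ppm/K from a known slow-spinning temperature. Also record sealed neat methanol's peak separation Δ (ppm), giving T = 409.0 − 36.54Δ − 21.85Δ² within 180–330 K.

Extrapolation will use methanol if another span agrees within 2 K. Otherwise, we will report each scale's lifetime.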